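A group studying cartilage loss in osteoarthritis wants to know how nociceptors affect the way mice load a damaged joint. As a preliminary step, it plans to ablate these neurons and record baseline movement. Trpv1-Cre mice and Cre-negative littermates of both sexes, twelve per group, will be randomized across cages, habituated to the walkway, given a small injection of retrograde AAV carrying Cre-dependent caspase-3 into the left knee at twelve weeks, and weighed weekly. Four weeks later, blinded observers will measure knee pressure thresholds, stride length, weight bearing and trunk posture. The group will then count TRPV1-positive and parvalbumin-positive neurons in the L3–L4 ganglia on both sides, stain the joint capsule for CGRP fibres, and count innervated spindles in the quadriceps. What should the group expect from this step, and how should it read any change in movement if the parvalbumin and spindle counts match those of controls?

The likely result is a partial, local denervation with little effect on ordinary walking. Neurons supplying the knee are a small minority of those in L3–L4, and a small injection will reach only some of them. Even a successful ablation could therefore barely move the ganglion-wide TRPV1 count, while capsule CGRP fibres should show a clearer loss. Pressure thresholds may rise, but a healthy joint generates little nociceptive traffic during walking, so there is little guarding to relieve.

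Unintended loss of proprioceptors is the obvious concern, since Trpv1-Cre marks a broader population during development than expresses TRPV1 in adults. Here, however, the caspase arrives at twelve weeks and requires Cre to be present then, so earlier expression should not matter. Leakage into the quadriceps would still meet that restriction, and the parvalbumin and spindle counts check it directly. Injection injury and viral inflammation are shared with the Cre-negative littermates, while weekly weights would expose a general decline in health.

Time could blur the result in either direction. A much shorter wait would risk incomplete killing, and a much longer one would let surviving fibres, with less competition for growth factors, sprout into the vacated capsule. Four weeks is a reasonable compromise, although some recovery cannot be excluded.

The group should proceed as designed. If capsule fibres are depleted and parvalbumin and spindle counts match controls, a movement change is most reasonably attributed to losing Trpv1-expressing afferents from the knee region, especially if it is left-sided and tracks the depletion. It would not demonstrate pain relief, because these afferents may also shape reflexes and loading in a painless joint, and it would become the baseline for the osteoarthritis comparison. Unchanged movement with confirmed depletion would be an equally useful result.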